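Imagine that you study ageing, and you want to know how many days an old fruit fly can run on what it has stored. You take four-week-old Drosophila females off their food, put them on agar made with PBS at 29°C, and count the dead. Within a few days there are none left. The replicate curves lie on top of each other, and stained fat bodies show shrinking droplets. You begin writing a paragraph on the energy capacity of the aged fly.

Now, what have you actually shown? Shrinking droplets tell you that fat was being used. Matching curves tell you that the assay repeats. Neither tells you that the fuel was gone. When you took away food, you also swapped its minerals for something that is mostly sodium chloride, and flies kept that way can die days earlier than their reserves require.

So withhold the calories and keep the minerals. We borrow them from the chemically defined, or holidic, diet. To make a litre, autoclave 20 g of agar in about 850 mL of purified water. Once it is near 60°C, stir in 100 mL of sterile buffer holding 3 mL glacial acetic acid, 3 g KH₂PO₄ and 1 g NaHCO₃. Then come six salts, each from its own stock: 250 mg CaCl₂·6H₂O, 250 mg MgSO₄, 25 mg FeSO₄·7H₂O, 25 mg ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O. Top up and pour. Do check my memory against the standard recipe.

Put 15 mated females in each vial at 65% humidity, flip them on alternate days, and count morning and evening. Such experiments can last up to about ten days, though your old flies may manage less. Run a pilot, and aim to dissect through day seven at least. Why so late? Oenocytes gather lipid for roughly three days and later lose it, and after about day five small droplets appear in the neighbouring fat body. A short assay ends before that reversal.

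The evidence here is slim, and we do not know whether minerals, pH or lower salt explains the benefit. Test your own flies on PBS agar, water agar and the mineral agar with and without acetic acid, matching pH, since the acid carries a few calories. Finally, measure triglyceride and glycogen near death. Then write your paragraph, naming the medium, strain, sex, age and temperature.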